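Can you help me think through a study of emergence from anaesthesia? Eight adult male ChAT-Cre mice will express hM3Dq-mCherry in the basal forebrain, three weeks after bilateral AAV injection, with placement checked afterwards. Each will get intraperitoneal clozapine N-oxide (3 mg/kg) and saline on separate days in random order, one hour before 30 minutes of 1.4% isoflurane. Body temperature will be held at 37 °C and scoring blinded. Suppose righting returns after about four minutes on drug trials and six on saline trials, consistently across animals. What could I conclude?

You could conclude that clozapine N-oxide (CNO) shortens emergence by about two minutes, or a third, in these mice, and the most likely explanation is that activating basal forebrain cholinergic neurons promotes recovery from isoflurane.

The design supports that reading well. Each mouse is its own control, so surgery, viral expression and individual anaesthetic sensitivity are shared between conditions. Random order guards against effects of repeated exposure, while temperature control and blinding remove two common sources of spurious differences. If all eight mice shift the same way, even a two-sided sign test gives a p value of about 0.008.

The thing saline doesn't match is CNO itself, so I would ask whether it could speed waking without the receptor. Mice convert a small fraction to clozapine, which enters the brain and would be present when you test. However, clozapine blocks histamine H1 and alpha-1 adrenergic receptors and is predominantly sedating. The amount formed from 3 mg/kg should have modest effects, and those would more likely delay righting and shrink your difference. To explain your result, it would have to act as a substantial arousal drug, which is unlikely. CNO in mCherry-only mice is the standard way to confirm receptor dependence for publication, but I would expect it to leave your interpretation intact.

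The result also makes physiological sense. These neurons project widely to the cortex and promote wakefulness, and hM3Dq activation lasts for hours, comfortably covering emergence about 90 minutes after injection.

Provided the histology confirms targeting, report the paired difference with its confidence interval as evidence that stimulating these neurons hastens the return of righting after isoflurane in adult male mice. Whether they are required for normal emergence is a separate question, which you would answer by inhibiting them.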